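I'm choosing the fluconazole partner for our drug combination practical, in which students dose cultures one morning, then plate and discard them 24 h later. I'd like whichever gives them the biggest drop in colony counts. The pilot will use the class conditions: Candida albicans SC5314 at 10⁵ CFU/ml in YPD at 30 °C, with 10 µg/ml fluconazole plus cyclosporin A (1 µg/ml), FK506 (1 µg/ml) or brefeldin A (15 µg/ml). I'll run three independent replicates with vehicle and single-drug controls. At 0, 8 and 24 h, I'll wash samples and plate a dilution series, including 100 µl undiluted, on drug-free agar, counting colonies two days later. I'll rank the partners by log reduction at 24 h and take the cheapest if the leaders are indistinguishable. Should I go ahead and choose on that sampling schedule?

Plating 100 µl undiluted gives you one colony at 10 CFU/ml, so from 10⁵ CFU/ml you can see about four logs of killing, with counts getting noisy beyond three. Fluconazole alone should mostly restrain growth, while each of these partners could make it lethal. It is therefore quite possible that two or all three combinations will give nearly empty plates at 24 h, and that you won't be able to separate them.

That would be a weakness if you wanted to know which kills fastest, because the differences could fall in the sixteen hours between your last two samples. But your students will only see the 24 h result, with the same strain, medium and doses. A combination that clears the plates by 12 h gives them the same result as one that takes 22 h. Extra time points would not change your choice, and a tie at the detection limit is a perfectly good reason to buy the cheaper drug. Likewise, any regrowth by 24 h belongs in the ranking, since the class would see it too.

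Drug carried onto the agar is unlikely to fake a kill. Even unwashed, 100 µl holds only 1 µg of fluconazole, or about 0.04 µg/ml once it has diffused through a 25 ml plate, and your wash cuts that and the partner drug much further. Two days should be enough for most survivors to form visible colonies. The vehicle and single-drug controls will show whether the drop really needs both drugs, which is the point of the practical.

Three replicates may not resolve a twofold difference, but that would probably be lost in the students' pipetting anyway. A tenfold or hundredfold difference, which they would notice, should be apparent wherever the plates are countable.

So yes, go ahead on that schedule, rank at 24 h, and take the cheapest if the leaders tie. I'm confident the pilot measures what you need for the class.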